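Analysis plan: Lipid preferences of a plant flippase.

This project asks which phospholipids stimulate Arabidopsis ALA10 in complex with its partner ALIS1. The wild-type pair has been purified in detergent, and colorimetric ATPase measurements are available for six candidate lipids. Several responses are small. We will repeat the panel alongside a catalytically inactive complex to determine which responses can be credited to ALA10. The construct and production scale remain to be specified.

Our preferred control will carry glutamine in place of the actuator domain's dephosphorylation glutamate. Changing the phosphorylated aspartate risks losing both subunits, along with accompanying contaminants, which would make absent responses uninterpretable. Yeast Drs2p suffers this expression loss with D560N, while E342Q purifies normally.

One yeast complex cannot predict a plant protein's behaviour, so we will quantify both subunits in pilot purifications from matched culture volumes. Production volume will equal the wild-type volume divided by the mutant's relative yield. We will credit ALA10 only with lipid responses absent from a comparably abundant control.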